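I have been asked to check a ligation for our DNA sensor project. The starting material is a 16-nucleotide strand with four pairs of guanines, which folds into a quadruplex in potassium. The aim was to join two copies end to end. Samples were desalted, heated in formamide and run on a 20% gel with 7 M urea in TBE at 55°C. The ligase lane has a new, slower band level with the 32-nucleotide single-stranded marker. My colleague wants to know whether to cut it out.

Before I call a slow band two copies of a strand like this, I should ask whether folding could have put it there. That happens on cold native gels containing potassium. A single strand folded into a two-tetrad chair with anticlockwise loops can trail its own unfolded form and land among multistranded species. On such a gel I would need independent evidence, such as imino NMR and melting curves, to count strands.

This gel, though, was run hot in 7 M urea with no potassium, and the samples were desalted and heated in formamide. A two-tetrad fold will not survive that treatment. With no loops held in place, there is no topology to alter migration, and position reports chain length in the ordinary way.

So I will read it against the ladder. The new band appears with ligase and runs at twice the starting length, as the joined product should. I will tell my colleague to excise it, elute and desalt the DNA, and measure the recovery at 260 nm.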